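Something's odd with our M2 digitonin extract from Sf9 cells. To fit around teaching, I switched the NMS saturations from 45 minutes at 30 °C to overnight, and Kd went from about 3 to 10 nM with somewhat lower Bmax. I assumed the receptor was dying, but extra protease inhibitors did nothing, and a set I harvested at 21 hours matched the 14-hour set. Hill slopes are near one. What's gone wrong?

Probably nothing. Assuming the overnight incubation was also at 30 °C, 10 nM is the equilibrium Kd to expect. In this preparation, NMS binding overshoots at around 20 minutes and then falls for hours to a plateau, apparently because sites shift to lower affinity, though the mechanism is unsettled. Your 45-minute assay was near the peak, which inflates apparent affinity and can inflate Bmax. Hill slopes near one don't exclude this. Simple receptor death would lower Bmax without shifting Kd, and the agreement at 14 and 21 hours argues against continuing decay, although you may lose some sites early.

Keep incubating for about 15 hours at 30 °C, report the conditions, and don't pool those Kd values with the earlier ones. Go up to about 100 nM NMS with matched atropine blanks, since a range designed for a 3 nM Kd may define the new Bmax poorly.

To confirm, follow binding below, near and above Kd, sampling densely in the first hour and then out to 21 hours. The plateaus should fall on your overnight saturation curve.

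If doubt remains, hold half an aliquot overnight at 30 °C without ligand and half on ice. Run 45-minute saturations on both with fresh tracer, alongside a normal overnight set.

- If both give 3 nM, the shift needs prolonged contact with tracer, as expected if the ligand drives it. The plateau makes tracer breakdown less likely, but you can check by testing tracer warmed overnight in assay buffer on fresh extract.
- If the warmed extract gives about 10 nM and the iced extract 3 nM, warmth alone changes the preparation.
- If both give 10 nM, assay a freshly thawed aliquot to distinguish aging on ice from a change in your extract or digitonin batch.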